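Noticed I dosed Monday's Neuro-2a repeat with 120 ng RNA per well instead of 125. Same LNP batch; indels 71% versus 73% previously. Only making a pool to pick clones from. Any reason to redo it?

No, there's no reason to redo it. The dose was only 4% lower, and 71% versus 73% is well within normal variation. Record the 120 ng and go ahead with picking clones, freezing a vial of the pool as a backup. Neuro-2a cells often carry extra chromosome copies, so when you genotype, check that every allele is disrupted.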